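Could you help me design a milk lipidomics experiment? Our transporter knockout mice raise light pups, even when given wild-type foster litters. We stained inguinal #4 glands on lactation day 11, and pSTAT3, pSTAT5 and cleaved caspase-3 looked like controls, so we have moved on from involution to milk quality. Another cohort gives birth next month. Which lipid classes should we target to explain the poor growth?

Hold off on choosing lipids, because involution is still possible. A dam's thoracic #3 glands can regress while her #4 glands show normal markers. Pups depend on all five pairs, so yours could simply be getting too little milk, and any lipid change could be a result of regression.

Use the coming cohort to settle this:

1. Log suckled teats and pup deaths. Bank milk separately by gland position.
2. On day 11, photograph all pairs, then weigh #3 and #4 from every dam, however small. Fix one side and freeze the other.
3. At both positions, score alveolar abundance, nuclear density, your three markers and β-casein.
4. Compare genotypes position by position, counting each dam once.

Alveolar loss with more pSTAT3, more cell death and less pSTAT5 at either site makes involution your lead, though you must check whether that teat was abandoned first. If both sites are normal, lipidomics is better justified, alongside checks of ejection and nursing. Evidence for this regional split is limited, so let your paired sections decide.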